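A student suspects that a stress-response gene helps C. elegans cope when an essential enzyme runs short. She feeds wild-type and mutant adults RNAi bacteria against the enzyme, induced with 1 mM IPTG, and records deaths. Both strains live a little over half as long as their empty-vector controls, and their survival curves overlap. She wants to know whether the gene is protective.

A protective pathway may buffer partial loss of an essential function yet be unable to rescue severe loss.

**Do her curves rule out protection?**

No. Knockdown this strong can kill both strains equally fast, whether or not the pathway works.

**What should she change?**

She should weaken induction. Holding induction time and bacterial density constant, she can pilot cultures at 0.1, 0.25 and 1 mM IPTG, initially matching the plates to each dose and feeding from late L4. She wants a dose that shortens wild-type life by roughly 15–20%. That target rests on limited evidence, so she should ideally carry two doses forward.

**How should she judge the repeat?**

She should run both strains on RNAi and identically induced empty vector, compare the treated strains by log-rank test, and calculate each strain's loss as 1 − (mean lifespan on RNAi / mean lifespan on vector). A larger loss in the mutant supports protection, provided that qRT-PCR shows similar knockdown in both.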